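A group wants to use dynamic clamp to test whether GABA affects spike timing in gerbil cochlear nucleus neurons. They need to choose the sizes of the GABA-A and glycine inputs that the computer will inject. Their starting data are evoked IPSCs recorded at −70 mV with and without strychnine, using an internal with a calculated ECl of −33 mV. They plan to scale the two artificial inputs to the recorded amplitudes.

The injected inputs require conductances, whereas each recorded component is I = g(V − E). Dividing gives

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

Amplitude scaling assumes the last factor is one. Yet these reversals can differ by 10–15 mV and lie up to roughly 30 mV below ECl. If they were −64 and −52 mV, the factor would be 6/18, making simulated GABA threefold too weak relative to glycine.

For locally constant g, differentiation gives dI/dV = g, eliminating E. The group therefore needs slopes from every cell.

Record IPSCs from −105 to +15 mV in control, in strychnine, and with gabazine added to verify block. Average baseline-subtracted responses over one window and plot against

V = command − junction potential − total current × uncompensated series resistance.

Fit splines, subtracting strychnine from control to recover glycine. Set each artificial input from its slope at −60 mV and its own zero crossing.

Findings on unequal reversals conflict, so compare those crossings directly. Distal inputs may still be underestimated.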